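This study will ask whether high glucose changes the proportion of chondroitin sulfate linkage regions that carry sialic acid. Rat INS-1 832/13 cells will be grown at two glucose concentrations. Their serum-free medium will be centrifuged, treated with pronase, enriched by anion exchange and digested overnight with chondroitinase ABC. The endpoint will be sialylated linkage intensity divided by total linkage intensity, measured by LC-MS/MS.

Nucleic acids will be removed before the lyase is added, using benzonase for 2 hours at 37 °C, heat inactivation and three water washes on a 10 kDa filter. They co-purify with the chains and can inhibit digestion, leaving mainly octasaccharide remnants even overnight. A ratio built on hexasaccharides could therefore describe only a minority of linkages.

Because some longer remnants can survive cleanup, the search will cover six to fourteen sugars, including sulfated and sialylated forms. We will sum both numerator and denominator across all these sizes before comparing glucose conditions.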